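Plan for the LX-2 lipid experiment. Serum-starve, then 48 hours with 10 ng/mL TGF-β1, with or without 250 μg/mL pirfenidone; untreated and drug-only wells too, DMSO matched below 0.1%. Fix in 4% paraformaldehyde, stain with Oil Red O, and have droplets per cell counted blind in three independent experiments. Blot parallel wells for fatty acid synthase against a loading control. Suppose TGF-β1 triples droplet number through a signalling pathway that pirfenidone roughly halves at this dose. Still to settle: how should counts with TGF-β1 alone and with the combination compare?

Set untreated cells at 1. TGF-β1 alone gives 3, so the induced part is 2. Halving the pathway should remove about half of that increase and leave the baseline intact, assuming droplet number tracks signalling roughly in proportion.

Could a fall simply reflect cell death? The dose is about 1.35 mM, which sounds high, but pirfenidone is a weak drug ordinarily used around this level in culture, where some slowing of proliferation is more likely than substantial killing. Droplets are counted per cell and the blot is normalized to loading, so having fewer cells would not itself lower either readout. Drug-only wells would also reveal overt damage, and DMSO is low and matched. Toxicity is an unlikely explanation here.

Fatty acid synthase should move in the same direction if the same pathway induces it, though not necessarily by the same factor. Expect about three times the untreated droplet count with TGF-β1 alone and roughly twice the untreated count with the combination, or about a third fewer droplets per cell with pirfenidone.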